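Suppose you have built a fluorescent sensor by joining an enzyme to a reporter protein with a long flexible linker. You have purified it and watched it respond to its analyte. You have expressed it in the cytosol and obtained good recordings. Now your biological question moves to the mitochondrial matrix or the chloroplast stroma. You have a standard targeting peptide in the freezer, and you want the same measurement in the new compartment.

Organelle recordings arise from protein that is made in the cytosol and then carried across membranes. None of your earlier checks tested that journey. A long linker can be harmless in a cuvette and in the cytosol, yet prevent accumulation in either organelle. So make its length your first design variable.

Take the NADPH sensor NTRC–roGFP2, for which 45 residues can defeat targeting and 30 allow it with the same response. First, build the short version: targeting peptide, NTRC with both catalytic domains, 30 residues of Gly/Ser/Ala, then roGFP2. Use the human cytochrome c oxidase subunit 8 presequence for mitochondria, or the pea ferredoxin-NADP+ reductase transit peptide for chloroplasts.

Second, order the original length with the same peptide. Stronger presequences and new compositions are untested extras. For another sensor, compare two or three lengths, since cutting too far may keep the domains from meeting.

Third, image each against an organelle marker. A diffuse cytosolic glow indicates a targeting problem. Darkness could also mean poor expression or degradation. If you need proof of matrix localization, use protease protection.

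Fourth, choose a variant that both arrives and senses. Test the purified dimer with NADPH, because the monomer is unresponsive, and perturb NADPH supply in cells. Make a control with the same linker and all four NTRC active-site cysteines changed to serines. Even that control responds to dithiothreitol and peroxide, so those reagents cannot prove sensing.

Fifth, calibrate the 405/488 nm excitation ratio by full reduction and oxidation within the organelle. Include time-matched untreated cells, because mitochondrial signals can drift toward oxidation in nutrient-poor buffer.

Remember that thirty is only a starting point. The evidence is qualitative and limited to one sensor, the mechanism is unknown, and length has not been separated from exact sequence. Other compartments are untested, and cytosolic work needs no shortening.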